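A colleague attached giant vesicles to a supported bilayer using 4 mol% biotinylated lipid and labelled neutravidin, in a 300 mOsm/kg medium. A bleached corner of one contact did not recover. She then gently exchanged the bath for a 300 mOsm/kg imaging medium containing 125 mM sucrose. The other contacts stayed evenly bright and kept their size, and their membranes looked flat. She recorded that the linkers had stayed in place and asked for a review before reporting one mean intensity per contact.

A lack of bleaching recovery shows only that thermal motion is too weak to rearrange bonds. They can still be driven aside when a hyperosmotic shock opens blisters and stretches them, leaving dark holes even in crowded contacts. That requires an osmotic pressure jump above roughly c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy.

Here both media are 300 mOsm/kg. The sucrose is part of that total, and it barely crosses the membrane, so the exchange supplies no osmotic jump to draw water out of the vesicles. Nothing inflates a blister or loads the bonds in this way. The flat membranes and unchanged contact areas agree with that, and her reading is sound.

She should proceed as planned by outlining each unbleached contact, subtracting the nearby background and taking the mean neutravidin intensity. The usual corrections for uneven illumination and imaging-related bleaching are enough. Because each contact is uniform, a single mean describes it well, and she can report these values with the vesicle as the unit of analysis.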